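A microbiologist would naturally assume that washing bacteria removes the influence of their broth. Yet certain fragile Lactococcus mutants burst in water after growth in unsalted glucose-yeast extract broth, and hold up much better after growth with salt, despite washing. The broth probably sets an internal pressure that they retain.

Likewise, marrow from mice lacking certain genes throughout the body can yield extra bone-resorbing cells in defined medium, although deleting those genes in the dish has no detectable effect. Life in the mutant animal possibly primes the precursors.

In both cases, a uniform test fails to cancel what the cells experienced beforehand.

**Exercise**

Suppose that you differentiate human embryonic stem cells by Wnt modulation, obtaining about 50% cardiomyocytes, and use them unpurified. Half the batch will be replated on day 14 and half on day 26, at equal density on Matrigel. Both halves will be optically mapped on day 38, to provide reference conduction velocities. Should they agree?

**Solution**

The halves meet the same test by different routes, and a state acquired along the way may persist. Time in the differentiation well corresponds to the broth or the donor mouse. Replating corresponds to washing or harvest, which only looks like a fresh start.

The analogy cannot say which half will suffer. That comes from unpurified human iPSC cardiomyocytes, which at around day 20 can lose much of their capacity to re-form an evenly conducting sheet, for unknown reasons. Suspect, therefore, that the day 26 half will conduct more slowly and patchily, dragging the reference value down. For embryonic lines, this needs checking.

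Unlike the bacteria, these cells have no known remedy in a change of medium. What you can control is age at dissociation, independently of age at measurement. Replate one batch on days 14, 18 and 24, and map everything on day 38, at 60 and 100 bpm. If the limit applies, the last group should show missed beats or wave breaks. Until you know, replate on days 12-18, do all further ageing on the final substrate, and allow at least 10 days before mapping.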